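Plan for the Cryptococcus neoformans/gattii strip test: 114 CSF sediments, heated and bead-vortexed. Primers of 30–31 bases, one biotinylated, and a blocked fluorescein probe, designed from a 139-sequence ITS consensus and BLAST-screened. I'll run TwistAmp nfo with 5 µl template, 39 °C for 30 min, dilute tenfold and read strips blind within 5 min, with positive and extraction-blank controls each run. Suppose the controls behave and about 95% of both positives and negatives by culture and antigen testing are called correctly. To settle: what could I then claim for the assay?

Let's follow the DNA from the patient to the line. We begin with yeast in CSF, and spinning collects cells while leaving free DNA and soluble antigen in the supernatant. Heat and beads then have to break a tough wall, and only 5 µl of the product enters the reaction. We can lose target at each step, or carry inhibitors along with it. But ITS has many copies per cell, and our 95% detection already includes all those losses. They would matter more in patients with lower burdens than ours, or in treated patients whose antigen outlasts the yeast.

Next, the probe binds the amplicon, Nfo cuts off its blocked end, and extension gives us a product carrying both fluorescein and biotin. The strip sees any molecule with both labels, so a primer-probe artefact or a related yeast could also give a line. If the artefact were common, our blanks and negative specimens would show it, and they largely don't. BLAST offers reassurance about other organisms, although we can only claim to exclude those actually tested.

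Finally, we open the tube and dilute, so some amplicon reaches the strip and some could escape into later reactions. Clean blanks and about 95% correct negatives leave little room for a widespread carryover problem. Dilution and prompt reading also limit nonspecific lines.

So we can claim about 95% sensitivity and specificity for detecting the C. neoformans/gattii complexes in CSF sediment, against culture and antigen testing in this population. We should give the counts and say how disagreements between those references were classified. With roughly equal groups, each confidence interval would be roughly 85–99%. That supports a useful rapid test with simple amplification equipment, though it does not distinguish the two species, establish viability or show superiority to antigen testing.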